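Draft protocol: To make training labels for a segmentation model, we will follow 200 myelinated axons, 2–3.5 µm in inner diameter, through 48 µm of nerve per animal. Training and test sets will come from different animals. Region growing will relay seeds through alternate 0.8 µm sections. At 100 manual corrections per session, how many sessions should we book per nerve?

Comments: Leakage between training and test data is already prevented by using separate animals.

The timetable depends on a relay with lengthened stages. Wherever one result initialises the next, a bigger interval makes that starting point less trustworthy, especially for small features.

Your seeds must find interiors only 2–3.5 µm wide after 1.6 µm, and modest wandering probably defeats them. Applying a close-spacing rate of 0.05 stops to 30 images would suggest three sessions and leave most labels unfinished.

Skipping actually adds corrections for axons below 4 µm, because halving the steps nearly triples the failures at each. Expect roughly eight sessions as drafted, against six with nothing skipped, subject to your program's performance.

1. Change the protocol to include all 60 sections.
2. Measure the stop rate on a short stretch, including the smallest axons in their true proportion.
3. Multiply 200 × 60 by that rate. At 0.05, book six sessions to trace the complete series.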